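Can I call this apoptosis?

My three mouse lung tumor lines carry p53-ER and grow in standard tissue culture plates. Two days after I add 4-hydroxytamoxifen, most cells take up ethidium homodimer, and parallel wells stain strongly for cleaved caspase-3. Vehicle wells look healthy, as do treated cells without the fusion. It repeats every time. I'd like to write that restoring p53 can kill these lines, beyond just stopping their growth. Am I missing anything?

Your reading is sound. The result to distrust would be an absence of death on plastic, because monolayers can hide p53-driven apoptosis that appears in 3D Matrigel and in tumors. Not every lab sees that difference, so check any line that survives by growing it both ways. Yours already die on plastic, so the format has not hidden the response. Both death markers rise, and your controls exclude drug toxicity. Report apoptosis, give dead / (live + dead) for treated and vehicle wells, and state the culture conditions.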